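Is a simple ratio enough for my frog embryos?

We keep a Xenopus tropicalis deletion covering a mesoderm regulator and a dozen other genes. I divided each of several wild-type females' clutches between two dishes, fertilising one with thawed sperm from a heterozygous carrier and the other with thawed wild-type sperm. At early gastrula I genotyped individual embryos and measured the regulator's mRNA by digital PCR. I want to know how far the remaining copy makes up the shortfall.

The usual approach is to divide expression in deletion heterozygotes by expression in wild-type embryos, and its weakness is that the two groups can differ in their mothers as well as their copy number. A female carrying a large deletion may produce altered eggs that raise zygotic expression, so a modest recovery can pass for a full one. When that is possible, you breed in both directions and rely on the paternally inherited deletion.

Your deletion arrived in sperm, however, and both dishes received eggs from the same wild-type females. No egg was made by a carrier, so that weakness is absent and the simple ratio is appropriate.

First, use the genotypes to pick out the heterozygotes. Only about half of the carrier's offspring will have the deletion, and including the rest would push your ratio upward.

Second, confirm that the groups are at the same stage, and normalise every embryo in the same way, using reference transcripts from outside the deleted interval.

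Third, compute R as the heterozygote mean divided by the wild-type mean. Do this within each clutch and then average the ratios, which preserves the pairing you built in.

Fourth, take 2R − 1 as the share of the shortfall that is made up. A ratio of one half means none, three quarters means half, and one means all of it.

Fifth, bootstrap for an interval. Resample clutches, then embryos within each genotype and clutch, and repeat the calculation a few thousand times. Keep the middle 95% of the values. With only a few females this interval is rough, so show the individual clutch ratios too.

Finally, report the result and state that the deletion was paternal. If the interval for 2R − 1 stays above zero, you can read it in the normal way, as evidence of compensation.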